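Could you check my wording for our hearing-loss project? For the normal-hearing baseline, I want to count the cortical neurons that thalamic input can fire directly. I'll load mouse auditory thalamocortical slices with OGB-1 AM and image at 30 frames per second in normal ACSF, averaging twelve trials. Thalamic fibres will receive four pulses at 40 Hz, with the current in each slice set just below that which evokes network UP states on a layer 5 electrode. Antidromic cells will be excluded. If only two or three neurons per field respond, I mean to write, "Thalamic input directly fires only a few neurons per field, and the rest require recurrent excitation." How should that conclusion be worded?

The signal begins at the stimulating electrode, where the current determines how many thalamic axons fire. Some of the projection has already been cut during slicing, and only part of the remainder is likely to be recruited. In cortex, a neuron spikes only if enough of those active axons converge on it before feedforward inhibition and synaptic depression limit summation.

The serious difficulty is how that current is chosen. Directly fired neurons are what ignite an UP state, so holding the stimulus below ignition also holds their number below whatever ignition takes. Two or three cells per field could simply mean that this network is easily triggered. A stronger volley might directly fire many more, but those are exactly the trials the protocol excludes. Silent cells have therefore not been shown to require recurrent excitation, since more thalamic input might suffice. This also matters for the hearing-loss comparison, where altered cortical excitability could shift the chosen current, and hence the count, without any change in thalamic strength.

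Further down the chain, a spike must occur in a loaded cell and survive averaging. OGB-1 can miss single spikes, and twelve-trial averages dilute occasional responses, so the wording should refer to detectable responses. Excluding antidromic cells removes the main false positive. Imaging at 30 frames per second cannot separate monosynaptic from disynaptic firing during a 40 Hz train, but with so little network activity that is a lesser concern, and it could not explain a low count.

Write, "At stimulus intensities just below UP-state threshold, thalamic stimulation evoked detectable calcium responses in two to three neurons per field, after exclusion of antidromic cells." Drop "only" and the claim that the rest require recurrent excitation. I am confident the design cannot support that claim. It risks underestimating how many neurons thalamic input can fire directly, by an unknown amount.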